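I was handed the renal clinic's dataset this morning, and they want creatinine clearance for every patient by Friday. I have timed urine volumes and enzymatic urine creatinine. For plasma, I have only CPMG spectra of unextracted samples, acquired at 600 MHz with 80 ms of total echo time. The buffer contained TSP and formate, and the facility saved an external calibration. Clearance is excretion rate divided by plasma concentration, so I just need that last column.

These spectra arise by letting rapidly relaxing protein signals decay before acquisition. Creatinine that spends time on protein loses signal too. My denominator would therefore be low, and these kidneys would look healthier than they are. Losing a fifth of the signal would inflate clearance by a quarter.

With fast exchange, binding also widens the remaining peak, so I can estimate each patient's loss from the existing files. I prefer that to one pooled factor because binding varies between people.

I'll get dilution-adjusted visible concentrations from the external calibration, since TSP binds albumin. Then I need a well-shimmed, protein-free creatinine and formate standard with the same buffer, temperature and apodization. Formate doesn't bind, so it tracks the shim. Using fitted half-height widths in Hz, I'll calculate:

Excess = (creatinine sample width − standard width) − (formate sample width − standard width).

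My denominator becomes visible × (0.9984 + 0.567 × excess), with no additional T₂ correction. Clearly negative excess means I should revisit the fit or reference. Incomplete T₁ recovery remains uncorrected, and the coefficients come from one spectrometer, so I'll run certified reference plasma before releasing any clearances.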